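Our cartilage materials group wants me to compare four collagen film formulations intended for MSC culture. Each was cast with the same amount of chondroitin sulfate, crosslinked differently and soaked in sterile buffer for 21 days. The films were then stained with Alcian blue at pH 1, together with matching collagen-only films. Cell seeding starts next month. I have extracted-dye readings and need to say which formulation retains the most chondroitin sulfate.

With induced MSCs on the films, I would want to see where the blue was before trusting a total, since stained cell interiors can pass for deposited matrix. These films have only ever been in buffer. There are no cells to hold dye, and the ordinary bulk comparison answers the question.

I'll subtract each formulation's collagen-only reading, confirm equal film areas and extraction volumes, and compare replicate means within the assay's linear range. I'll recommend the formulation with the highest corrected signal, provided its lead exceeds the scatter.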